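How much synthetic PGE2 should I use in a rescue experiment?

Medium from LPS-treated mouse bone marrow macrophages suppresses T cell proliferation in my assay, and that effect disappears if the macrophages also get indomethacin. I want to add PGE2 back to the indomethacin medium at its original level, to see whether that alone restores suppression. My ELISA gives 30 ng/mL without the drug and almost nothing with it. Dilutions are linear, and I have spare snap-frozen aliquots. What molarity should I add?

Your reading converts to about 85 nM, but get a value by liquid chromatography with tandem mass spectrometry (LC-MS/MS) before choosing the dose. ELISAs can read notably high in activated macrophage medium, probably because the antibody also binds PGD2, thromboxane or other cyclooxygenase products. You could end up restoring suppression with more PGE2 than your cells ever made.

Your controls cannot exclude this. Indomethacin removes the related lipids too, and cross-reacting lipids can dilute linearly.

Ask a lipidomics facility to do the following:

1. Start with your snap-frozen, cell-free medium, reserving matching aliquots for ELISA.
2. Add a known amount of deuterated PGE2-d4, about 2–3 ng per 1 mL, before extraction so that it corrects for losses.
3. Extract with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. Pool the organic layers, dry them and redissolve in 100 µL methanol.
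4. Run a C18 column with negative-mode detection, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. PGD2 shares the PGE2 transition, so show with authentic standards that they separate.
5. Require a signal-to-noise ratio of at least five and at least seven points across each peak. Include medium blanks and known PGE2 spikes.
6. Convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve from the same run, and divide by the starting volume.

Multiply that ng/mL value by 2.84 to get your rescue dose in nM.

Labs differ on whether they see this gap, so check yours by dividing ELISA by LC-MS/MS for each pair. Ratios near one support your kit for these cells and this treatment only.

If you cannot get LC-MS/MS, report immunoreactive prostaglandins and treat 85 nM as a probable ceiling. Titrate down in threefold steps to roughly 1 nM, and do not call any dose matched.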